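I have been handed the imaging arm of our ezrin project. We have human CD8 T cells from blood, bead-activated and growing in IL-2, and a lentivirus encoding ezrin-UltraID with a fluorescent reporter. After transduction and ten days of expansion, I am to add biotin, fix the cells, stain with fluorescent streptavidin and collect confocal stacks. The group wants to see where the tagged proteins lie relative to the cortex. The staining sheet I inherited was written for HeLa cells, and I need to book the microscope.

The booking depends on how long labeling takes. The HeLa sheet calls for 50 µM biotin for 10 minutes, which can leave expanded primary T cells with no detectable label. A microscope needs biotin on the proteins just as a blot does. I will therefore plan around 500 µM for 16 hours at 37°C, starting the evening before fixation. The cells' own carboxylases may compete for biotin, though that is unproven.

First, I will try the construct in HeLa with the short pulse. If it labels there and is expressed in the T cells, dark T cells will point me toward the labeling conditions.

Next, I will transduce about 20% of the cells to limit overexpression, then sort on the reporter. They will stay in ordinary biotin-containing medium, because deprivation can stress them.

My pilot will cross 50 and 500 µM with 2 and 16 hours. Untransduced cells and UltraID fused to an inert protein of similar size will run alongside, equally activated, each with and without added biotin. I need an aqueous stock, since 50 mM in DMSO would leave 1% solvent. I will wash thoroughly before fixing or lysing so that free biotin cannot occupy the streptavidin.

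Mitochondrial carboxylases will stain regardless, so fluorescence alone proves little. I will keep the lowest dose and shortest time that clearly exceed the no-added-biotin sample and differ in pattern from the control fusion, confirming this on a blot. Viability, CD69 and cytokine production must be unchanged before I scale up.

Finally, proteins can move after being tagged, so an overnight image shows where accumulated neighbors ended up. I would prefer 2 hours if it passes. These starting values rest on a single bait, and my pilot must settle them for ezrin.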